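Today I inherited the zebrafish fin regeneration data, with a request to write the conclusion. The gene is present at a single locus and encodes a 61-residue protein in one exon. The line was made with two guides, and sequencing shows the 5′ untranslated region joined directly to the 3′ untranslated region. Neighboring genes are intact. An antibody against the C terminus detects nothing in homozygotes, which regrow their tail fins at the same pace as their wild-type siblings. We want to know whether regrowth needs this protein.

Before writing, I should ask what this allele can still make. A blank blot with a C-terminal antibody would leave that open if the guides had produced a premature stop. The fish could then keep a short N-terminal peptide that did the protein's job without being detected. Even an inactive tagged copy would not reassure me, since a small tag can disable a peptide of that size. I would need to compare the untagged allele with one that produced nothing.

Here the sequenced junction answers the question. One untranslated region runs straight into the other, so every codon is gone. There is no upstream peptide to retain activity and no internal start from which to make a shorter protein. The homozygotes are true nulls, and I have no reason to build fragment constructs or another line for this purpose.

I will present the junction sequence, the blot and the sibling comparison as planned. My conclusion will read: "The protein is dispensable for tail fin regeneration under the conditions tested."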